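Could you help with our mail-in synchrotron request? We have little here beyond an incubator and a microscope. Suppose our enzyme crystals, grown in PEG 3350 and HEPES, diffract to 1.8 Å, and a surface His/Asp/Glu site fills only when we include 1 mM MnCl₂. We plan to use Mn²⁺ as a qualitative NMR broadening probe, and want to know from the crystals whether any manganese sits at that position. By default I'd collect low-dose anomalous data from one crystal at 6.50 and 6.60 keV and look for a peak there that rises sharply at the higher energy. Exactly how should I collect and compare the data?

Your energies bracket the manganese K edge near 6.54 keV, with enough margin for chemical shifts and ordinary calibration error. Across it, f″ rises from about 0.5 to about 4 electrons. Sulfur, chloride and calcium barely change, and the K edges of iron, cobalt, nickel and zinc all lie higher, so none can imitate that jump. Partial occupancy weakens the peak, but even quarter occupancy gives roughly the signal of a sulfur atom, and you only need to establish presence. Absorption is manageable with a modest crystal and little surrounding liquid, while low-dose exposure at 100 K is unlikely to displace the metal.

Cryoprotect in mother liquor with about 20% glycerol or ethylene glycol, keeping the 1 mM MnCl₂ so that the site does not empty. If you lack liquid nitrogen, ask the facility to harvest and cool the crystals. Request 360° at each of 6.50 and 6.60 keV from the same crystal, with matching orientation and exposure, 0.1 to 0.2° images, and a combined dose of about 2 MGy or less. The wavelength is near 1.9 Å, so have the detector close, although data to 2.5 Å will be ample.

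Process both sets with Friedel mates separate, consistent indexing and the same resolution cutoff. Calculate an anomalous difference map for each, using phases from the same refined model with the metal omitted. Then compare peak heights at the site, using methionine and cysteine sulfurs as internal references that should stay about constant. A peak above roughly 5σ at 6.60 keV that is much weaker or absent at 6.50 keV identifies manganese. A small residual below the edge is expected, whereas no increase would argue against substantial manganese without excluding a trace.

There is very little risk of misidentifying the element with this comparison, so submit the two-energy, single-crystal request as you proposed.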